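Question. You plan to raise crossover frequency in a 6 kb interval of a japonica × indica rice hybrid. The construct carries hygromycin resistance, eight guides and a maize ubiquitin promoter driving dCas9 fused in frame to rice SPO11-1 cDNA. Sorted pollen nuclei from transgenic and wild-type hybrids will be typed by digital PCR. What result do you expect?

Model answer. The design substitutes one spliced message for a whole gene. Introns can support expression and allow several products to be made, so removing them can abolish function while leaving the reading frame perfect.

Rice SPO11-1 is alternatively spliced, and under this promoter its cDNA fusion can fail to restore fertility to a null mutant where the genomic fusion succeeds. Lost isoforms or altered expression might be responsible, though neither is established. I therefore expect little or no stimulation, which could be wrongly blamed on the interval. Both hybrids will still yield apparent recombinants, partly because typing errors can be as common as real crossovers over such a distance.

The fusion should be built from genomic SPO11-1 with its introns. Since laboratories report mixed results, its activity needs testing: transform callus from seeds of a spo11-1 heterozygote, identify homozygous mutant regenerants, and compare their seed set with that of dCas9-only controls. Confirm that the fusion is intact in anthers. When typing pollen, run a mixture from the two parents alongside, and subtract its false recombinant rate from both hybrid rates before taking their ratio.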